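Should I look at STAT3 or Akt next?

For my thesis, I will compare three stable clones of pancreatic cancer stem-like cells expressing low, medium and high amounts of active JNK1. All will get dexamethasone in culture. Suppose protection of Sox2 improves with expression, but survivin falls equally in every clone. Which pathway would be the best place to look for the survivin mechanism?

Choosing either now would wrongly treat JNK as excluded. Your three clones vary the amount of a single isoform. In these cells, Sox2 depends chiefly on JNK1, while survivin depends chiefly on JNK2, which none of your constructs supplies.

Return to the parental cells and knock down JNK1 and JNK2 in separate wells, with a nontargeting siRNA alongside. Probe for Sox2, survivin and each isoform. Expect JNK2 depletion to give the larger survivin loss. When it does, make active JNK2 under dexamethasone your next attempt, ahead of STAT3 or Akt.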